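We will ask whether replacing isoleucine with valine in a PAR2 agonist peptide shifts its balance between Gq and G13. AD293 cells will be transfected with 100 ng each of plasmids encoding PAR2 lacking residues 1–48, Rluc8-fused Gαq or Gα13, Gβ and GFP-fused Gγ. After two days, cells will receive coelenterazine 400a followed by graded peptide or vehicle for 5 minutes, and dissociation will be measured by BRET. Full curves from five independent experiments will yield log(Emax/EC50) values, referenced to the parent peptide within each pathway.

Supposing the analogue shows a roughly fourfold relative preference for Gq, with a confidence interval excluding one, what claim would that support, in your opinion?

Your two sensors differ in luciferase insertion site, dynamic range and coupling efficiency, so either could make one pathway look stronger. However, both peptides are read through the same sensor before you compare pathways. Any constant gain or coupling factor cancels in that step, as does an error in peptide stock concentration when you compare pathways. To create a fourfold preference, a tag would have to discriminate between receptor states stabilised by two peptides differing by one methylene group. That is conceivable, but much less likely than an effect shared by both, and it would itself imply that the peptides act differently on the receptor.

Timing need not cancel so neatly. If the analogue binds or desensitises the receptor at a different rate, and the sensors respond at different speeds, a five-minute reading could change the apparent preference. You would need a differential error of about 0.6 log units to explain everything. Closely related peptides acting on rapidly responding sensors are unlikely to produce that, although the exact magnitude may vary with time.

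Provided both curves are well defined in each pathway, I think you could claim that the valine substitution biases the peptide about fourfold towards Gq over G13, relative to its parent, at this truncated PAR2 in the five-minute BRET assay. Report the ΔΔlog(Emax/EC50) of about 0.6 with its interval, alongside the individual pathway values, because the preference could reflect lost G13 activity without any Gq gain. Extending the claim to native cells or downstream responses would need separate measurements.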